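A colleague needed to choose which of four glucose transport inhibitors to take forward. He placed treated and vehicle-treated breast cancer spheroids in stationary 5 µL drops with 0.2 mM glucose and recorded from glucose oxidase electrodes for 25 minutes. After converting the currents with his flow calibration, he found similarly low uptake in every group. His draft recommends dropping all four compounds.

The recommendation is premature, because even vigorous uptake could produce these readings. His sensors detect enzyme-generated hydrogen peroxide. With nothing flushing it away, it can sustain the signal as glucose runs down, making vehicle controls look inhibited too.

Interference varies between rigs, so he should first repeat his conditions with enzyme-free electrodes and tissue-free drops. His conversion is defensible if the former carry little current and the latter report the expected glucose, allowing for evaporation.

A sizable peroxide signal calls for a new analysis:

1. Record for several hours, tracking volume V and calibrating before and afterward, since peroxide damages the enzyme.
2. Obtain the clearance constant kP from a stationary peroxide-only drop.
3. Fit background-subtracted current I to I·V/V0 = a·exp(−kP·t) + c·exp(−kt).
4. Calculate the tissue constant kS ≈ k − S/(F·V0), where S is calibration slope and F is Faraday's constant. This assumes a thin coating that captures half its peroxide.

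He should rank compounds by kS relative to vehicle. Because such estimates assume first-order uptake and remain poorly validated, a glucose assay on recovered drops should precede any rejection.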